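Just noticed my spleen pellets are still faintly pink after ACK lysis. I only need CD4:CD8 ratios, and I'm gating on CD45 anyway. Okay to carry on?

Yes, carry on. A faintly pink pellet just means a few red cells are left, and they're CD45-negative, so your gate will exclude them and the CD4:CD8 ratio won't be affected. I wouldn't lyse again, as extra ACK can cost you lymphocytes.

Just set your stopping count on live CD45-positive cells or T cells so that red cells don't use up your events. About 10,000 T cells per sample is plenty.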